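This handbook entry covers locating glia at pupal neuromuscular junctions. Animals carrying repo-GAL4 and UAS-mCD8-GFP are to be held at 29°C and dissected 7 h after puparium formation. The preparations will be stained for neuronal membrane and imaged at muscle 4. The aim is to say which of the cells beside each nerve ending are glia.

At this temperature and age, repo-GAL4 alone leaves at least half of muscle 4 junctions undismantled. Experiments asking whether glia are required for dismantling therefore need a driver-only cross from the beginning. Here the driver only marks cell identity. Neither arrested dismantling nor delayed development changes which cells are glia, so the ordinary single cross is enough.

1. Cross repo-GAL4 to UAS-mCD8-GFP. The reporter sits in membranes and outlines thin glial processes.
2. Collect white pupae and hold them at 29°C for 7 h. The white stage is brief, which gives a consistent starting time.
3. Dissect and fix gently, because pulling on nerves can tear the processes you want to see.
4. Stain with anti-HRP in a channel well separated from GFP, so that neuronal and glial membranes can be told apart.
5. Take confocal stacks at muscle 4 and inspect individual sections, since a projection can superimpose neighbouring cells.
6. Record the GFP-positive cells as glia, because the driver marks that cell type, and proceed to annotation without an additional cross.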